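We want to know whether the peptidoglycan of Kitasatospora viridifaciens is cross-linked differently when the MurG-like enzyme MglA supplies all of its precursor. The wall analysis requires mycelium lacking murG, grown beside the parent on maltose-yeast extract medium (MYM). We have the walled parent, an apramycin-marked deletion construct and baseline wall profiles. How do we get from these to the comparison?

The usual approach selects deletions on MYM, but it can yield none despite MglA. A colony requires both surviving gene loss and growing afterwards, so its probability is P(establishment) × P(growth once established). On MYM the second factor is high, while the first can be near zero. Therefore, change the medium for establishment only. Select and screen on L-phase medium (LPMA), containing 20% sucrose, through the second crossover. Confirm by PCR that no murG remains, then promptly transfer to MYM for wall analysis. The evidence is qualitative, so select on MYM in parallel.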